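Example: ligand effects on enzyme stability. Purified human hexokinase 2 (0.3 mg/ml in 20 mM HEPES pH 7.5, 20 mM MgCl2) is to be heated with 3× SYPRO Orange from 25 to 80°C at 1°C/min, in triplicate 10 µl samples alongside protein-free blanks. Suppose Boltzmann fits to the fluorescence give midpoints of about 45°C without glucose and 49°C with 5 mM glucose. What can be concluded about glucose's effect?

Imagine that your triplicates agree and your blanks are flat, yet the conclusion that glucose stabilises the enzyme turns out to be wrong. The step those controls cannot see is what the protein does to make the dye fluoresce. SYPRO Orange reports accessible hydrophobic surface, which can belong to unfolded molecules or to aggregates. A large protein like hexokinase 2 may well aggregate on heating, so glucose might conceivably delay aggregation while leaving the fold no more stable.

For that to explain your result, 5 mM glucose would have to delay aggregation by 4°C without protecting the native structure. That is unlikely. Heat-induced aggregation usually follows unfolding, and this concentration is far below the hundreds of millimolar at which sugars act as general protective solutes. Glucose is also a natural substrate that binds with submillimolar affinity and closes the enzyme's clefts. At 5 mM it greatly exceeds your roughly 3 µM protein and should occupy most sites, and there is no ATP to consume it. Aggregation could affect the absolute midpoints and make the transition irreversible, but the shift would still most plausibly reflect protection of the folded state.

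The other hidden step is fitting one sigmoid to a protein with two large halves. If they melt separately, a change in their relative signals could move the fitted midpoint. Producing 4°C that way would require well-separated transitions and a marked change in curve shape, which should be apparent in the raw traces or their derivatives. Without such a feature, this mainly limits your ability to say which half is protected.

You can conclude that 5 mM glucose thermally stabilises hexokinase 2 under these conditions, raising its apparent melting temperature by about 4°C, consistent with preferential binding to the folded enzyme. Report the values as apparent midpoints at 1°C/min, since this comparison alone does not give a binding constant or an unfolding free energy.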